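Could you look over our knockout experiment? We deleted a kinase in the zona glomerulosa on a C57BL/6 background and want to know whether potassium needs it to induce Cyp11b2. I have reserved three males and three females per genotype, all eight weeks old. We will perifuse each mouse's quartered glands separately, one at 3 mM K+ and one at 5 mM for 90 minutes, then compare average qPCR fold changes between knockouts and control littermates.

Build the comparison around females, starting with about six per genotype. Your stimulus roughly doubles Cyp11b2 mRNA in female fragments, but male fragments are likely to stay flat even with the kinase intact. Averaging the sexes could therefore halve the apparent genotype effect while adding scatter.

1. Put all donors on a diet below 0.02% potassium overnight. The established procedure includes this, although it has not been shown to be essential.
2. Pilot the assay in control females. Subtract the reference-normalized Ct at 3 mM from that at 5 mM for each mouse, expecting a ΔΔCt around −1.
3. Take the pilot's standard deviation, s, and breed about 16s²/d² females per genotype for 80% power to detect d cycles.
4. Compare ΔΔCt between genotypes. If the kinase is required, knockout values should lie near zero. Control tissue given 10 nM tacrolimus should show what complete blockade looks like.

Report any males separately. Their unresponsiveness is not firmly established, so test control males beside females before interpreting a flat result in male knockouts.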